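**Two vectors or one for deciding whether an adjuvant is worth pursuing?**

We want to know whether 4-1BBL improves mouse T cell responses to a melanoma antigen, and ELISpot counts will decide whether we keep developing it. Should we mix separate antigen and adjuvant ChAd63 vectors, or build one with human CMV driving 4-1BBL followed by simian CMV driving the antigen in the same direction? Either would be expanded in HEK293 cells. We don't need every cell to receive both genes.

**Best answer**

Mix separate vectors. With your combined design, you could abandon 4-1BBL after an experiment in which the mice hardly received any. In ChAd63 grown in HEK293 cells, a gene flanked by human and simian CMV can all but vanish in three passages. Recombination between the promoters is the probable cause, even at roughly 61% identity.

The mixture needs titrating, or it too could mislead you. A 4-1BBL vector can improve mouse responses at a five- to tenfold excess while doing nothing at equal doses. Hold the antigen dose constant, include equal, fivefold and tenfold adjuvant doses, and match total particles with a control vector. Don't carry the winning ratio into another species, as a fivefold excess fails in macaques.

If you later need one genome, first try human CMV followed by human EF1α in Ad5, with different polyadenylation signals, although EF1α may not suit a clinical vaccine. Digest any tandem stock beside its parental plasmid to confirm that the upstream gene remains.

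For now, base your development decision on the titrated mixture.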